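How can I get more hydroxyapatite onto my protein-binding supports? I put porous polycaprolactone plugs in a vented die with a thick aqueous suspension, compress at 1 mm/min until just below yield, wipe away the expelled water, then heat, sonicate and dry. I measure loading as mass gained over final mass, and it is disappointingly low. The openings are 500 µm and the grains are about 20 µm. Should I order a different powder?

Low loadings like yours can arise when the ram moves so slowly that the suspension probably loses its water and stiffens outside the plug. The die still reaches full force, and even tiny grains stay out. Before buying anything, drive at 100–200 mm/min straight to your existing load limit. Five millimetres of travel then takes three seconds or less instead of five minutes. This advice rests on early work with PLA and calcium carbonate, so try several speeds with force and heating unchanged, use one on the loading plateau, and cut a plug open to inspect its core.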